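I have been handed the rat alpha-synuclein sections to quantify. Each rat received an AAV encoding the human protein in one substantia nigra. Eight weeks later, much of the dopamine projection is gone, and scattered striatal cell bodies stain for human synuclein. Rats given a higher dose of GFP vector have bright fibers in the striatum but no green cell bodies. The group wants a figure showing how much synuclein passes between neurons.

A quick count would score every positive cell as a recipient of protein, when all of them might be making it themselves. Dying terminals may release vector that transduces striatal neurons, and I should treat that as a leading explanation. The GFP rats give me no reason to prefer protein transfer, whatever their dose, because their axons never broke down.

What I need most is GFP vector co-injected with the damaging synuclein dose. I will compare that with GFP alone, matching capsid, promoter, total particles and survival time. I also want a synuclein dose that spares the pathway. I will calculate nigral survival as 100 times the injected-side count divided by the opposite-side count, and check terminals with dopamine transporter staining.

If green striatal neurons appear only with degeneration, the spread is nonspecific. If synuclein appears alone despite sensitive GFP staining, protein transfer gains support. Evidence for vector escape is indirect, and GFP protein could leak too, so I will look for transgene RNA in those cells.

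For now, my legend will say that striatal neurons contained synuclein after degeneration, by an undetermined route.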